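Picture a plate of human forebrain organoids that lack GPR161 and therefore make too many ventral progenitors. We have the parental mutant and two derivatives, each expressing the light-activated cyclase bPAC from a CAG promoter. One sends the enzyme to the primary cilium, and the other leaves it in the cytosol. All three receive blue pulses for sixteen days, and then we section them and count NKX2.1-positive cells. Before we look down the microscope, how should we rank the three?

Put the parent highest and both bPAC lines low. You may want to rank the cytosolic line with the parent, because in zebrafish and cultured cells Hedgehog inhibition appears to need ciliary cAMP. In these organoids, however, prolonged cAMP elevation suppresses ventralisation whether it comes from the cilium, the cytosol or forskolin. So ask first whether a cyclase is running, and only then where. Count the cytosolic line as a dorsalising treatment until specificity is shown at your dose and duration. The evidence is limited and does not establish equal potency, so measure each line against its dark siblings.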